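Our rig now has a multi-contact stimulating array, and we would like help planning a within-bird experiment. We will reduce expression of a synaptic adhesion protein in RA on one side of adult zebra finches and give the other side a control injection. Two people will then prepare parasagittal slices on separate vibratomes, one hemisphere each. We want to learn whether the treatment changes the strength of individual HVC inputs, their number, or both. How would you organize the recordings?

Put both hemispheres on matching ramps of about 26°, each with its midline face against the slope and its dorsal edge pointing downhill. Check that edge on each half, since the two are mirror images.

Although HVC and RA are about equally lateral, the axons joining them can run out of a straight parasagittal slice. No contact on your array can drive a cell through a severed fiber. Unequal mounting could also make one side appear to have lost inputs through treatment.

Next, test the ramps on untreated birds, since 26° is a starting value based on informal observation. Slice one half level and the other inclined, alternating sides, and record under identical conditions. The better plane yields more maximal current while single-fiber amplitude stays about the same. Should the ramp bring no benefit, verify which way it faces and try slightly steeper and shallower ones. Then lock in the same angle on both vibratomes.

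For the experiment itself, proceed as follows.

1. Balance the treated hemisphere across left and right, operators and machines.
2. Cut 300 µm slices. From each side, pick the one richest in arriving HVC fibers and RA, with the nucleus spanning more than 600 µm.
3. Lay the array across the tract roughly 1 mm dorsal to RA, and record at −70 mV with fast inhibition blocked.
4. Switch between contact pairs to find the largest response without disturbing the cell. Call it maximal only when three times the stimulus leaves it unchanged.
5. Find an intensity that fails on 25–75% of trials, and use the successful trials to measure single-fiber strength.
6. Divide each maximum by the mean single-fiber amplitude for the same age and treatment. Compare this with the reciprocal of the average within-cell ratio of single-fiber to maximal current.

Finally, compare strength and count between sides within birds. Present the counts as minimum estimates that depend on linear summation.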